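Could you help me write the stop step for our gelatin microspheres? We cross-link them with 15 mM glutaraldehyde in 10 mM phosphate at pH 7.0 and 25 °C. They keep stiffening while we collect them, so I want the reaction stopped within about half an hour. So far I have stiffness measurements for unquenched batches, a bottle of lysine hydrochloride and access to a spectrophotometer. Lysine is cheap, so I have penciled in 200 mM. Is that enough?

It may be too much. Every mole of lysine hydrochloride delivers a mole of chloride, and salt appears to slow this reaction. Under conditions like yours, color can develop fastest near 50 mM and more slowly at 200 mM than at 20 mM. Pencil in 50 mM for 30 minutes instead. The evidence for that optimum is narrow, so test it as follows.

1. Bring the lysine stock to pH 7.0. Prepare replicate reactions at 20, 50, 100, 150 and 200 mM with your usual glutaraldehyde, buffer and temperature, and check that the pH holds. Leave out the spheres, which scatter light.

2. Add a control containing 50 mM lysine hydrochloride plus 150 mM NaCl. If it slows toward the 200 mM curve, salt contributes, although you cannot tell chloride from general ionic strength this way.

3. Read baseline-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours. The early readings matter most, because fast and slow mixtures can look identical by the next day.

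4. Call the late absorbance shared by several high doses A∞, and calculate apparent conversion as X(t) = A(t)/A∞. Use that denominator for every tube, since low doses may never react fully.

5. Pick the dose with the highest X in the time your spheres tolerate, counting both cross-linking and quenching. Keep extra salt out. Buying free-base lysine will not help if you neutralize it with hydrochloric acid.

6. Quench a real batch, wash it, and confirm that stiffness stops changing. Expect apparent conversion to be roughly a quarter short of complete at 30 minutes, and allow for some hardening during the quench.

Color misses colorless adducts, so slower coloration need not mean slower capture. If timing or toxicity is critical, assay residual aldehyde directly and let that result decide.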